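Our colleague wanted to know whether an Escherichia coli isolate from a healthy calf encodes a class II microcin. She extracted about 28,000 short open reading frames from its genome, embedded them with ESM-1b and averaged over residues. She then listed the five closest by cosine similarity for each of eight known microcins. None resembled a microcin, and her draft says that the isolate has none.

A mean-pooled embedding has length as well as direction, and cosine ignores length. That may be why it can miss a divergent microcin with every query in a whole genome. Her empty lists therefore say little about absence. She should rerank the unnormalized vectors by Manhattan distance, Σ|qᵢ − xᵢ| for query q and candidate x, smallest first. Euclidean distance also serves. Results differ between labs, so before reporting "not detected" she should confirm that known microcins retrieve one another in the top five against a whole genome, excluding self-matches.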